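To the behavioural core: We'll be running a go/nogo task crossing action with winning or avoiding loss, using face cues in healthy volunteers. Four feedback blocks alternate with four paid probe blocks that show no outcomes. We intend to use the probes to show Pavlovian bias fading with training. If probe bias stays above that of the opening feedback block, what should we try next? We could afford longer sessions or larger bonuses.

Before buying either, notice that your baseline and endpoint give people different information. Removing information can itself alter decisions, so such a comparison mixes the effect of training with the effect of the test.

Your probes are likely to reduce pressing mostly for loss cues, which raises the score. You could mistake that for failed training and pay for sessions that leave the gap intact.

Expect more bias without feedback, around 40% on early evidence, even with improved overall accuracy. Your next step should be to model block type and centered block number together, estimating the trend within each type without assuming that practice reduces bias. Then examine all four conditions, and collect control ratings after each block, because a probe excess could reflect either lower perceived control or more guarded pressing.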